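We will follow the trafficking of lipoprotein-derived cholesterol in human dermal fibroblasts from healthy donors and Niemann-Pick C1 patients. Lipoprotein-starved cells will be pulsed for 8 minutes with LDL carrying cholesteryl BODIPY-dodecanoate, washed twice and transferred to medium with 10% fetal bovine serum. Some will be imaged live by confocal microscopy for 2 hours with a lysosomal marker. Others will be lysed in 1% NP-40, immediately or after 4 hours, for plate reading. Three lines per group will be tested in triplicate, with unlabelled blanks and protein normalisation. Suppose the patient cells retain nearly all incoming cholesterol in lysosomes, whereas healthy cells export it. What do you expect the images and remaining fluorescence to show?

This probe carries BODIPY on its fatty acid. Lysosomal acid lipase, which works in NPC1 cells, will split it into unlabelled cholesterol and fluorescent BODIPY-dodecanoate. The fatty acid leaves lysosomes without needing NPC1, then enters other lipids or escapes to serum albumin. After hydrolysis, fluorescence therefore no longer reports where cholesterol goes. To follow that, use LDL carrying a sterol-labelled ester, such as BODIPY-cholesteryl linoleate, and confirm storage with filipin.

As designed, expect both groups to show early endosomal and lysosomal puncta, followed by redistribution to other membranes and lipid droplets. The fraction of fluorescence remaining at 4 hours should be broadly similar, despite the patients' real cholesterol retention.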